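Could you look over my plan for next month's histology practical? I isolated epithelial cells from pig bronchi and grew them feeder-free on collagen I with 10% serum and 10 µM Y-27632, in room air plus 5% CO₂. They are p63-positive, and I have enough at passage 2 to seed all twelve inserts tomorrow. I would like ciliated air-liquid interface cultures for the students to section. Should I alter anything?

Expanding in room air is customary, and its weakness appears after prolonged passaging: by around passage 30, healthy-looking cells usually detach during differentiation, which is why long expansions belong at 2% O₂. Yours are at passage 2 with Y-27632, where expansion oxygen makes little difference, so carry on with your current incubator.

Seed 200,000 cells/cm² and wait two to four days for confluence. Then give differentiation medium from below only, retaining the inhibitor and ambient oxygen. Follow resistance for at least three weeks and confirm cilia before the class.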